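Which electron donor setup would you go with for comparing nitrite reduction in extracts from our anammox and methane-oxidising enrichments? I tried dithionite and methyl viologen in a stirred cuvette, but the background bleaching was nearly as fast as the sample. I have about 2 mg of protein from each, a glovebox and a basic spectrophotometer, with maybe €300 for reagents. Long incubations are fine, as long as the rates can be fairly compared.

I'd use ascorbate with phenazine ethosulfate (PES) and measure nitrite loss by Griess assay, which avoids relying on dye bleaching and should fit your budget.

1. In the glovebox, prepare 50 mM MOPS at pH 7.2, 1 mM fresh ascorbate (excess can reduce nitrite chemically), 100 µM PES and 200 µM nitrite.
2. Add 25 to 50 µg protein per 0.5 mL, in triplicate, with no-extract, boiled-extract and no-donor controls.
3. Incubate sealed, dark and standing at 30 °C, sampling five times over several hours, or overnight if slow. Use 20 mL vials so inhibitory NO can escape into the headspace. Shaking can lower anammox extract activity, so shake only if a side-by-side test shows it helps both extracts.
4. Dilute samples tenfold and use matched standards, since ascorbate suppresses Griess colour.

Compare initial rates per milligram, checking that doubling the protein doubles the rate. Ascorbate/PES can miss enzymes needing a stronger reductant, so retest an inactive extract with reduced methyl viologen, again measuring nitrite.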